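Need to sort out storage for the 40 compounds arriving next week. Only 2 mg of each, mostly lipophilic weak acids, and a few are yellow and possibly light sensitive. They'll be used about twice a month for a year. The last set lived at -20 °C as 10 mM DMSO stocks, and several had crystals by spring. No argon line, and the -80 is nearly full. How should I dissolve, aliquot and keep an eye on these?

I'd make 10 mM stocks in fresh anhydrous DMSO (500 µL for 2 mg at 400 g/mol), dropping to 2 to 5 mM for any that dissolve reluctantly. Your crystals probably came from absorbed water and repeated freezing and thawing.

Split each into about 25 single-use 10 µL aliquots in tightly sealed polypropylene tubes, racked as one set per session. Keep them at -20 °C in opaque, airtight boxes with desiccant, and put the remainder at -80 as a reserve. You don't need argon.

Warm tubes to room temperature before opening, vortex, and check for crystals before spinning. Sonication or a few minutes at 37 °C usually redissolves them. Handle the yellow ones in dim light, and compare any that change color or potency against the reserve by LC-MS.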